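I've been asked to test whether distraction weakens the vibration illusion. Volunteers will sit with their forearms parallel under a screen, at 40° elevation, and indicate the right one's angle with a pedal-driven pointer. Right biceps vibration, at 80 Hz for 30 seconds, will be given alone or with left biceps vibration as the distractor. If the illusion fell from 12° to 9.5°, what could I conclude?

I'm asking about one limb while changing the input from its partner alongside. The brain probably locates aligned limbs partly by the difference between their signals, so a report about one can reflect both.

My distractor excites the left arm's spindles and narrows that difference. With parallel forearms, vibrating the second biceps takes about 2–3° off the extension illusion, even with a pointer. That's the whole of my supposed result, so I couldn't credit it to attention.

I'll cross left vibration, on or off, with two left forearm postures: parallel, and rotated outward by 90° at the same elevation. Each condition gets at least three randomised repeats, with baselines recovering between trials. Simple distraction should weaken the illusion in both postures, so if rotation shrinks the whole loss to roughly 0.5°, as I expect, there will be little left for distraction to explain.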